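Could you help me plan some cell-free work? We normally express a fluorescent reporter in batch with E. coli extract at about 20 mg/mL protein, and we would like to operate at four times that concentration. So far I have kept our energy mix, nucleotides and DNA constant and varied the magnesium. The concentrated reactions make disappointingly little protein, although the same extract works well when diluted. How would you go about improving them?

This pattern commonly appears when a recipe tuned for dilute extract is carried over to concentrated extract. The best nucleoside triphosphate (NTP) concentration moves upward as extract increases, and staying at the old level can cost well over half the yield. Magnesium alone seldom restores it at your concentration.

First, take the NTPs out of your premix. Call 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP 1×.

Second, cross 1×, 2× and 3× with 20 and 80 mg/mL extract. This is the step that matters most. High NTP levels inhibit ordinary reactions, so optimizing only at 20 would mislead you. Continue toward 6× if yield keeps climbing.

Third, refine magnesium at the best NTP level, counting what the extract contributes. Repeat the grid if you switch energy source.

Two to three times the NTPs should recover much of the loss, though probably little beyond your normal yield. The evidence is narrow, particularly for T7 transcription, so confirm the shift on separate days.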